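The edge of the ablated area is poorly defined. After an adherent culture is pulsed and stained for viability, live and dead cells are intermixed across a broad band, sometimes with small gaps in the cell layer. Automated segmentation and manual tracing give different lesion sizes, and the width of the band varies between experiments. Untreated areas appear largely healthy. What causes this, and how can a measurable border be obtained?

Some mixing is real, because cells differ in size, orientation and susceptibility, so death rises gradually with field. The most reliable border is the contour of 50% survival.

The band's variable width usually has three sources:

- Staining too early catches cells that are still resealing or have yet to die, while by the next day survivors can repopulate the edge and shrink the lesion. Start at 2 to 4 hours, adding dye only at readout. That window doesn't suit every culture, so compare separate wells up to 24 hours and fix the time that gives the largest lesion after resealing.
- Uneven density changes local susceptibility. Seed counted single cells and pulse at 80 to 90% confluence.
- Dead cells detach, leaving gaps that software and people score differently. Stain without washing, and photograph before pulsing to identify existing holes.

Stain with calcein, propidium iodide and Hoechst, then align the images to a field map using the electrode positions. Count live cells in bins of about 50 V/cm and normalize to sham density, which accounts for detached cells. Fit a sigmoid and report its midpoint and its 10 to 90% width. Without a field model, use the contour where smoothed live-cell density falls to half the untreated value, keeping settings identical across images.

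If the band remains too broad, it may sit in a shallow field gradient. Lower the voltage or narrow the electrode spacing to place it where the field falls more steeply.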